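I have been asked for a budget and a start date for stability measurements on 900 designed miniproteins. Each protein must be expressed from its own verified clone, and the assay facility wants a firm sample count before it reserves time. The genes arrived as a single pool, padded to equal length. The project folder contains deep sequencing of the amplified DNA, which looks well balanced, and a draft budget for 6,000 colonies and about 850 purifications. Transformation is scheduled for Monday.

Both the cost and the date depend on how many different correct clones we get. The figure of 850 can only have come from DNA that has not been cloned yet. Getting that DNA into a vector and onto plates may leave many genes rare or absent, whatever their length. I will label 850 as the best case and make sure the plan survives with about 450. Half is only a precaution, since the evidence is limited and our pool could clone evenly.

Could I just budget for triple the picks? That would mostly buy duplicates, because depleted genes would still hardly ever turn up. The contingency belongs in a second synthesis, and the booking should wait for data from the plates.

On Monday I will keep the outgrowth short, so that siblings do not inflate the colony count, and aim for independent transformants far in excess of 6,000. Once I have counted them, I will store some plates for picking and scrape representative others bearing many times our planned pick. Their plasmids go for sequencing with as little PCR as possible. At matched read depth, I will look for dropouts, weak correlation with the input and a rise in the Gini coefficient.

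Individually sequenced pilot clones will give me u, the fraction of picks that are pure and readable, and q, the fraction of those with perfect sequence. With p as each gene's frequency in the scrape, the expected sample count after N picks is the sum of 1 − (1 − u·p·q)^N across all 900 genes. Unseen genes contribute nothing.

That curve sets the picking budget and the first booking. If it plateaus short of what we need, I will schedule recloning or a smaller replacement pool, plus a later assay slot. We will pick in rounds, chart new perfect genes against picks, update the facility if we fall behind, and switch to remaking genes when that becomes cheaper.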